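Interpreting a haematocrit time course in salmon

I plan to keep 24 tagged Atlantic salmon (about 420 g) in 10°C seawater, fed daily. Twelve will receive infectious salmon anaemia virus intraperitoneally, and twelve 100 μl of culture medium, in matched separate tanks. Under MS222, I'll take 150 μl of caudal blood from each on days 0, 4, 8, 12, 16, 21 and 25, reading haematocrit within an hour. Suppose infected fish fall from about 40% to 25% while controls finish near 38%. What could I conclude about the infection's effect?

Repeated sampling removes red cells, so the first thing to work out is whether it could account for the fall. A 420 g salmon has roughly 13 to 20 ml of blood. The six bleeds before the final reading remove 0.9 ml, or about 5 to 7% of that. Even with no red cell replacement, this would lower a haematocrit of 40% by only two or three points, which is about what your controls show. They undergo the same bleeding, anaesthesia and injection, so the comparison already allows for those effects. Even if infection stopped the fish replacing the sampled cells, it would add very little to the gap.

The infected fish lose 15 points against the controls' two, which fits the red cell destruction and haemorrhage characteristic of this disease. You could conclude that infection caused substantial anaemia, lowering haematocrit by about 13 percentage points, or roughly a third, relative to controls by day 25.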